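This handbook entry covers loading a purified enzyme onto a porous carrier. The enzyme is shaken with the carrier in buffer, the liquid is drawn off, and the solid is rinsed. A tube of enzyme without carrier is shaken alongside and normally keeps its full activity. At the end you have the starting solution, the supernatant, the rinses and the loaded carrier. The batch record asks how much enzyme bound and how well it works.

1. Measure total protein and total activity before loading (P₀, A₀) and in the supernatant plus rinses (P₁, A₁). Protein is essential because shaking with carrier can inactivate enzyme that stays dissolved, even when the carrier-free tube is stable.
2. Blank the protein assay with buffer shaken with carrier, since shed material may interfere. Check for precipitate, which would count as bound.
3. Assay the rinsed carrier under the same conditions, so that its total activity, A_obs, is comparable.
4. Compare a₀ = A₀/P₀ with a₁ = A₁/P₁. Binding alone leaves them equal, so a drop beyond replicate error indicates inactivation in solution.
5. Report yield = (P₀ − P₁)/P₀ and effectiveness = A_obs/[(P₀ − P₁) × a₀]. These require nearly pure enzyme, because proteins in a crude extract may bind selectively.
6. Label (A₀ − A₁)/A₀ as apparent yield. Counting inactivated enzyme as bound can roughly double yield and halve effectiveness, especially when little binds. Evidence for that size is narrow, so compare both calculations for your own system.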